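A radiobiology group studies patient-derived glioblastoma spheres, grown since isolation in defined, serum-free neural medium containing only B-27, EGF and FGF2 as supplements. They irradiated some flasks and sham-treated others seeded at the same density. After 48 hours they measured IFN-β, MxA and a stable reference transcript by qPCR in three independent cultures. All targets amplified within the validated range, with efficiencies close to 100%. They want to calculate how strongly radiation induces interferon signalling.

The calculation follows from where the measured RNA comes from.

1. Each PCR cycle roughly doubles the product, so the starting amount of a transcript is proportional to 2^(−Ct).

2. Dividing by the reference transcript corrects for RNA input. Relative expression is therefore proportional to 2^(−ΔCt), where ΔCt = Ct(target) − Ct(reference).

3. Sham-treated cells express a baseline amount B. If radiation adds S, treated cells express B + S, and the ratio is 1 + S/B.

4. Suppose that something in the medium adds a further amount M to both groups. The ratio becomes 1 + S/(B + M). Matching the controls does not cancel M, because it remains in the denominator. As a matter of arithmetic, tripling the baseline would turn a tenfold response into a fourfold one.

5. Human platelet lysate can supply such an M, since it can activate type I interferon signalling in glioblastoma cells, even at 2.5%. The evidence is narrow, so a lysate user should check by adapting a parallel culture to 10% fetal bovine serum for two or three passages and comparing the untreated baselines.

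6. These spheres have grown only in a defined medium that contains no lysate. The lysate term is zero, and there is no reason to change their medium. The sham flasks provide the appropriate B.

7. For each culture and target, calculate ΔΔCt = ΔCt(irradiated) − ΔCt(sham). The fold induction is 2^(−ΔΔCt).

8. Average the three ΔΔCt values and calculate their confidence interval on that scale. Convert the mean and both limits to fold changes with the same formula.

The group can report these values as induction by radiation. A rise in IFN-β indicates increased transcription of the interferon itself, while a rise in MxA supports a downstream response to interferon.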